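Dear Tomas,

Etched tooth enamel bearing the right peptide grows neat mineral rods over about six days in artificial saliva. Hurry it with a strongly supersaturated solution and you get a disorderly crust, probably because mineral precipitates without guidance from the surface.

Fly geneticists pay for forcefulness too. When they switch on a replication gene with heat, salivary gland nuclei start copying DNA together after 35°C, but straggle after 37°C, probably through uneven recovery of transcription. Different mechanisms give the same shape, with the best product coming short of the strongest treatment. That brings me to your proposal.

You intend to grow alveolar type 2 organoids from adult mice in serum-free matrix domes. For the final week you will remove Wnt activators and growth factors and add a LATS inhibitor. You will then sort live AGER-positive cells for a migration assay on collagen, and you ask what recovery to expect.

Your double treatment is the concentrated bath or hotter shock, and viable single cells are the product at risk. In adult human organoids it induces markers strongly, yet can leave vacuolated clumps that won't separate unharmed. The cause is unknown, so for mice I can only suspect a poor harvest, with injured cells that might pass for naturally slow movers.

Human cultures turn on AGER with the inhibitor in complete expansion medium, so test that beside your recipe. Start with 10 µM TRULI for seven days. Pipette and inspect every four minutes in TrypLE, allowing up to thirty. If mouse cells behave similarly, complete medium should give healthier organoids containing both type 2 and largely transitional cells. Choose whichever medium delivers more live AGER-positive singlets per dome.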